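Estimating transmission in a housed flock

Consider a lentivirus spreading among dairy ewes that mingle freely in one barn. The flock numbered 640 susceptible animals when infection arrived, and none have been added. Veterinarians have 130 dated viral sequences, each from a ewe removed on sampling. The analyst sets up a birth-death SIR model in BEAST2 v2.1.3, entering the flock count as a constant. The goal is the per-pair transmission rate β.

The population size here is counted and held fixed, so the ordinary BEAST2 analysis is appropriate.

Trouble arises when sequences must supply both population size N and β. Early growth reflects their product, allowing one to rise as the other falls. With both free under default priors, version 2.1.3 tends to return roughly five times the true N and a tenth of the true β. Approximate Bayesian computation with a tree-shape kernel is then a better guide to that pair, though a poorer one to removal and sampling rates. In this barn, N cannot move from 640, and an estimate of βN determines β.

The analysis proceeds as follows.

1. Align the sequences, attach their collection dates, and confirm that divergence from the root increases with time.
2. Choose suitable substitution and clock models.
3. Keep the initial susceptible count at the flock size less the first case, with no operator changing it. Leave transmission, removal and sampling free.
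4. Run at least two chains from different seeds. Discard burn-in, confirm agreement, and seek effective sample sizes above 200.
5. Obtain β for every posterior draw. If the log records the basic reproduction number R₀, the total rate of becoming uninfectious δ, and the initial susceptible count S₀, calculate β = R₀δ/S₀.
6. Report the median and 95% credible interval, with time units and the source of the count.

The result assumes homogeneous mixing, constant sampling, no transmission after sampling, and branch points that coincide with transmissions. Free mingling and immediate removal support two of these assumptions, and the veterinary records can show whether sampling was steady.

Knowledge of this model's accuracy rests on limited evidence, and findings differ among laboratories. Readers can check their own configuration by simulating alignments for a flock of 640 and confirming that it recovers the chosen β.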